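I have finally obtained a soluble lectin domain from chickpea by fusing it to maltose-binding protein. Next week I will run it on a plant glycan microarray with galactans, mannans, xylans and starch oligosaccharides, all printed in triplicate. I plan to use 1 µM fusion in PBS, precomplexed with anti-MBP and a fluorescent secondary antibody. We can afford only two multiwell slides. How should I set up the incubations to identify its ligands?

The most important addition is maltotriose, at 10 mM during binding and 1 mM in all washes. Otherwise your tag will bind the starch spots. Avoid substituting maltose: although 10 mM is about ten thousand times its Kd, signals can survive on printed maltotriose and longer chains, where they resemble lectin specificity. Those ligands hold MBP more tightly, probably helped by antibody clustering. Free maltotriose has about sixfold higher affinity than maltose.

Give the precomplex 15 minutes in PBS, pH 7.4, containing the maltotriose, 0.1% BSA and any required metals, then apply it. Afterward, wash twice with 0.01% Tween-20 and once without, always including the sugar, and spin dry.

Reserve two wells for identically precomplexed 1 µM MBP, one with competitor and one without. Only the latter should show starch signals. Verify that your antibody detects occupied MBP. The concentrations have not been optimized, so raise the wash sugar if long chains still glow.

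Trust triplicate hits absent from the blocked control. Blank starch spots leave α-glucan binding unresolved until you change or remove the tag.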